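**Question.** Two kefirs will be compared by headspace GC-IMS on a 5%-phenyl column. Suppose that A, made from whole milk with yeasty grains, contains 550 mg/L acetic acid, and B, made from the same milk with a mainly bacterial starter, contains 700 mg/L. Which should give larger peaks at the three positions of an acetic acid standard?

**Model answer.** Predicting signal from concentration assumes that the target is detected and has its positions to itself. If neither holds, the signal follows whatever else lands there.

Ethyl acetate can occupy two of these positions and diacetyl the third, while even 700 mg/L of acid may give nothing. Yeasty A could therefore show larger peaks, particularly at the ester's positions, and be wrongly ranked richer in acid.

That outcome is only a possibility, because other setups separate the three compounds. Check by running each standard alone. Treat B as a test of the assignment: if it lacks A's peaks despite holding more acid, they are unlikely to be acid, which should be reported from a separate assay. If the diacetyl and acid standards coincide, try heating the drift tube to about 120 °C or fitting a polar column.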